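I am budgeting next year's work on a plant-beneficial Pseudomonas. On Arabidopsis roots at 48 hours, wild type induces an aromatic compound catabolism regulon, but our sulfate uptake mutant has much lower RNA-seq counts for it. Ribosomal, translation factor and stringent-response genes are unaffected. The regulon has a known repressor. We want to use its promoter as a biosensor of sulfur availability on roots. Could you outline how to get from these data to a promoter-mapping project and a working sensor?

Your sensor depends on that promoter responding specifically to sulfur, which these data do not establish. A quiescent mutant would miss any root-induced programme, and your sensor would then report general activity. The unaffected genes offer no protection, because relative transcript abundance can stay normal when synthesis has largely stopped. Make the mapping budget conditional on the following work, especially the late pulse.

1. Give both strains a fluorescent reporter with an unrelated inducer, such as anhydrotetracycline, and confirm that both respond in culture. A constitutive marker cannot replace it, since previously made protein persists.

2. Colonize roots with each strain, and find the shortest pulse that clearly distinguishes wild type from vehicle.

3. Pulse one group soon after colonization and another at 48 hours, each with vehicle controls. The early group demonstrates that the mutant receives inducer and can use the reporter on roots.

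4. Count all bacteria through an independent label and set the threshold from vehicle. For every biological replicate, calculate responding fraction = reporter-positive cells / total cells. Compare with time-matched wild type, whose own fraction may be small.

5. Take viable counts in parallel, because dead cells cannot respond either.

6. Make the decision. If viable mutants lose an early response, they are quiescent, and the RNA-seq does not justify the sensor. If the late response survives, investigate specific regulation and differences in root microenvironment. If wild type fails, fix the assay.

7. Delete the repressor in both backgrounds and measure a target transcript in culture and on roots. A double mutant that is derepressed in culture yet stays low on roots shows that the repressor is not responsible.

8. Supply sulfur in a usable form and, separately, complement the transporter. Recovery of growth and expression implicates shortage, but does not establish sulfur sensing.

The evidence for quiescence comes from one species in macrophages, and it is unlikely if your mutant demonstrably grows at 48 hours. Until you know, your proposal should claim only reduced expression of the regulon.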